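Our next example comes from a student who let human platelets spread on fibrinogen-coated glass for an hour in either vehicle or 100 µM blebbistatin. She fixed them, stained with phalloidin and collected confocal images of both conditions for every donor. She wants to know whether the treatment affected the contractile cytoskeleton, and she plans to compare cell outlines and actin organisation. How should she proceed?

Score actin alignment, circularity and actin nodules in the confocal images she already has, blind to treatment, and compare within donors. Shape would mislead her at a few micromolar, where force falls while cells look normal and the change lies in molecular packing that needs super-resolution. But she used 100 µM, which inhibits myosin almost completely. At that dose, expect irregular outlines, lost alignment and more nodules, all visible by confocal microscopy. Spread area can stay the same even here, so it should not decide the answer. Her plan is sound.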